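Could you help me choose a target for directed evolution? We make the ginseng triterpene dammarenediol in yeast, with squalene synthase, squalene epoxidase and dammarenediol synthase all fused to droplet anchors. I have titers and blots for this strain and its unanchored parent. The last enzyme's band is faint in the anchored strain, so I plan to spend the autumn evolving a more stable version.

Calling that enzyme unstable could send you after a defect it does not have. Its band may be faint because the other fusions are taking limited droplet surface. Settle the layout before building a library.

First, remove the anchors from its partners and repeat the blot and titer. If abundance recovers, competition is plausible, particularly if oleic acid also improves the triple strain's titer. If the band stays faint, try fusing at the other terminus.

Second, screen single anchors in order of substrate hydrophobicity. Squalene and oxidosqualene are both oily, so the epoxidase and the final synthase each deserve their own strains. Try inward and cytosol-facing versions where possible. Keep squalene synthase facing the cytosol, since its substrate is charged. Verify placement by microscopy and protease protection.

Third, combine only the winners and compare them with the strongest single fusion. Co-anchoring is costly in some labs' hands and harmless in others, for unknown reasons, so measure it.

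Then look for the limiting step in your best strain, and evolve that enzyme.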